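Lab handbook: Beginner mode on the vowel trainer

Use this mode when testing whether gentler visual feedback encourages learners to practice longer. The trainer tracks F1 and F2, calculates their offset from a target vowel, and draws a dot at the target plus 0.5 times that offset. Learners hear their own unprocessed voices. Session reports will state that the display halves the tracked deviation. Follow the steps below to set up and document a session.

A gain can overstate the reduction when speech is filtered live to shift its formants. In one custom Audapter mode, gain 0 leaves about half the measured mid-vowel deviation in the headphone signal. Here the gain only positions a dot, whose coordinates are calculated directly from the tracked values, so the stated halving is correct.

1. Load the learner's target vowel and check the tracker settings as usual. The dot depends on the tracked formants, so these need to suit the voice.

2. Set the display factor to 0.5. Halving both coordinates of the offset halves its length exactly.

3. Keep the axes and zoom the same across conditions. A change of scale would alter the distance on screen.

4. Save the tracked formants, target and display factor with the practice time. These allow every dot to be reconstructed. There is no shifted audio to calibrate against the microphone.

5. Run the session at 0.5 and write that the display halves the tracked deviation from the target, since that is precisely what it computes.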